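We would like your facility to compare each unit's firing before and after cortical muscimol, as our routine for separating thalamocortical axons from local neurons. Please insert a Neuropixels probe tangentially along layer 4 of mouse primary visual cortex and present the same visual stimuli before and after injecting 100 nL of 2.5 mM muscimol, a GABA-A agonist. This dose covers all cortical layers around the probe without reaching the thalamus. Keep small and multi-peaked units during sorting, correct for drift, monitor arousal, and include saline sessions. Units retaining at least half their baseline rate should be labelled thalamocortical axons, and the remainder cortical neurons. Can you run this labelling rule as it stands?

The rule requires cortical neurons to fall below half their baseline rate and thalamic axons to stay above it.

The first requirement is reasonable, because the dose covers every layer around the probe and should strongly suppress local somata. Direct inhibition of thalamic cell bodies is excluded by the stated spread. Drift correction, arousal monitoring and saline sessions address movement, state and injection effects, while retaining small, multi-peaked units avoids discarding axons at the outset.

The second requirement depends on what else changes when cortex falls silent. Covering all layers includes layer 6, which projects back to the geniculate and the thalamic reticular nucleus. Muscimol therefore removes both direct excitation and indirect inhibition from relay cells without ever reaching them. The affected feedback is also retinotopically aligned with the axons being recorded. The average change may be modest, but individual cells can move in either direction depending on the stimulus, and nothing stated guarantees that each retains half its rate. Saline leaves this loop intact and cannot reveal the effect.

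Detection may change as well. The extracellular signature of a thalamic arbor can include both the axonal spike and the synaptic currents that it triggers in nearby cells. Muscimol alters the conductance of those cells and may affect the terminals too. A small unit could then stop matching its sorting template while its parent cell continues to fire.

Both effects can place a real thalamic axon below the threshold, where the rule would call it a cortical neuron. The error would be selective, removing the axons most dependent on feedback and contaminating the cortical group with them. Changing the cutoff would not reliably fix it. Continued firing is stronger evidence, since it points to a soma outside the silenced region, although that soma could belong to another long-range input.

The rule should therefore not be run as it stands. Run the recordings, but label persistent units with axonal waveforms as putative thalamocortical axons, label suppressed units as cortical only when their baseline waveforms are clearly somatic, and leave the rest unclassified. As one precaution, track candidate axons across the injection by their early axonal peak, so that a changed waveform is not counted as lost firing.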